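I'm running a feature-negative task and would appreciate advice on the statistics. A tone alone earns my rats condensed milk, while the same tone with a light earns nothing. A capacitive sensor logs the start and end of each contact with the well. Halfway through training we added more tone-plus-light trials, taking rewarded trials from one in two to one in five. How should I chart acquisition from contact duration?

Your rewards became sparser midway, which tends to favor brief checks over waiting. Rats also differ individually, so duration could flatten while discrimination survives in contact counts or speed.

Chart all three, expressing speed as cue length minus first-contact latency and scoring contact-free trials as zero. For one rat at a time, z-score these variables over all trials from both phases and run principal component analysis. Orient the first component toward approach, then plot its mean by trial type and session beside the raw curves, checking that it reflects more than the schedule change.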